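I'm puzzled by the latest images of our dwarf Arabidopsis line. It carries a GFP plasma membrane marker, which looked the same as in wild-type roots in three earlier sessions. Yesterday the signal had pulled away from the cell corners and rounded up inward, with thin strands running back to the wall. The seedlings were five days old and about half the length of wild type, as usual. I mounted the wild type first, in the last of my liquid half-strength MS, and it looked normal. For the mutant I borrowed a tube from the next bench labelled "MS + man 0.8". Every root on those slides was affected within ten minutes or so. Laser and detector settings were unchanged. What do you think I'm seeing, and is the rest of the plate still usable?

You're almost certainly seeing plasmolysis. The label probably means 0.8 M mannitol, which draws water out so the protoplast shrinks, leaving Hechtian strands attached to the wall. Only the mutant got that medium, so this says nothing about genotype, and the seedlings still on the plate should be fine.

1. Ask the tube's owner what it contains.
2. Mount fresh seedlings of both genotypes in new half-strength MS, or water for a short session. Both should look normal.
3. To confirm, put a wild-type root in the borrowed medium and expect the same retraction within about ten minutes.

Exclude yesterday's mutant images and discard the mounted seedlings, since osmotic shock alters membrane trafficking. Image soon, or resow if you need to match your five-day data.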